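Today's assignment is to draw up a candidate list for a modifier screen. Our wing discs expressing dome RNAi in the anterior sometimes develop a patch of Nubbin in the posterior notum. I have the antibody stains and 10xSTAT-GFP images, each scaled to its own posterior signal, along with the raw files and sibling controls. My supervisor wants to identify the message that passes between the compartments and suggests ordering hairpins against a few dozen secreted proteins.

Before ordering anything, I should test Unpaired itself. JAK/STAT limits upd expression, so removing the receptor raises ligand output from cells that can no longer respond. Posterior cells still can, and excess signalling can switch notum towards wing. Scaling each image to its posterior erased exactly that increase.

I will return to the raw files and divide posterior GFP by that of the matching region in sibling controls imaged identically. I expect a value above one, though I cannot predict how far. Next I will follow upd by in situ through third instar, looking for strong anterior expression that fails to resolve into hinge spots, and check for posterior loss of mirror.

The deciding cross adds dominant-negative Dome to the knockdown. This truncated receptor also blocks signalling, but holds on to ligand. My hairpin must target the intracellular region it lacks, or I will silence the trap too. If escaping Upd is responsible, ectopic Nubbin should disappear, while persisting with a neutral UAS transgene. The screen can wait for that answer.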